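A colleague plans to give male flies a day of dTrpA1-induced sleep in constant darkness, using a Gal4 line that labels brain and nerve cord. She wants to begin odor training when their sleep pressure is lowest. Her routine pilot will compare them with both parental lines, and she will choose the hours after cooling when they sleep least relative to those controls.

Repeat the pilot with and without tsh-Gal80 before choosing the hour. With at least one driver, under these conditions, this suppressor of cord expression removes the later drop but preserves induced sleep. Parental controls miss that distinction.

Run both versions with their parents for one day each at 22°C, 29°C and 22°C, and confirm suppression by GFP imaging. Compare baseline-corrected effects separately for activation and recovery. If induction is comparable but the dip shrinks, stop treating it as a marker of low sleep pressure, and train the Gal80 flies at fixed delays instead.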